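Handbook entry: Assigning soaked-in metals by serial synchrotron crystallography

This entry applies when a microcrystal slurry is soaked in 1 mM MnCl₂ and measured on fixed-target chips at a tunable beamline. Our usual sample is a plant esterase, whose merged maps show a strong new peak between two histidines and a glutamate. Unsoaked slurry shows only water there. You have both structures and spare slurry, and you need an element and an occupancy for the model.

1. Record X-ray emission spectra at about 12 keV from soaked and unsoaked crystals. These list candidate metals, although they cannot place any at your site.

2. Scan the edges of manganese, zinc and every other metal detected. Including zinc matters most. It generally binds these ligands more tightly than manganese and can arrive with reagents, labware or protein, so it may dominate even a site that needs the soak.

3. Collect low-dose anomalous data at 6.50 and 6.60 keV for manganese and at 9.60 and 9.70 keV for zinc. Bracket other candidates too, using 7.07 and 7.17 keV for iron. The manganese pair alone misleads, because an equal mixture with zinc still jumps about threefold. Since no microcrystal supplies every dataset, keep the batch and soak time constant.

4. Calculate anomalous difference maps with the same phases and resolution, then compute A = f″(S) × site peak / mean sulfur peak. Use well-ordered sulfurs, with f″(S) = 0.8 for the manganese pair and 0.4 for the zinc pair. Heights in σ vary with each dataset's noise and cannot be compared directly.

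5. Fit the occupancies q in A ≈ q(Mn)f″(Mn) + q(Zn)f″(Zn). In order of rising energy, f″(Mn) is about 0.5, 3.9, 2.1 and 2.1 electrons, and f″(Zn) is 1.0, 1.0, 0.5 and 3.9. Both metals scatter throughout, so only a jump identifies one.

6. Report a mixture if both edges jump, and one metal only if adequate data show no competing jump. Otherwise, mark the assignment provisional, since geometry and refinement can conceal mixtures. Weak sulfur peaks and unequal B-factors make occupancies rough.

7. As a check, add 10 µM ZnCl₂ to the manganese soak, using the same crystal form, and look for a larger relative zinc signal. How often zinc intrudes is unknown, and these measurements reveal neither its source nor the metal bound in vivo.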